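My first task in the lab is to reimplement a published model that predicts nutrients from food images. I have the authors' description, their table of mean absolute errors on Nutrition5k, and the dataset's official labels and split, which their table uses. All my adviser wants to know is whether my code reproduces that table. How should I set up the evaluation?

Nutrition5k's reference nutrients are sums over recorded ingredients, so any wrong weight is built into every score calculated from them. A few test dishes, less than 1%, have weights that are far too large, and they push up the errors for mass, energy and fat. If I were making a claim about how well this model measures food, I would check the weights against the photographs and repair the gross mistakes first.

But my question is whether my code behaves like the authors' code, and their table rests on the original labels. Those same bad dishes contribute to their numbers, so they have to contribute to mine. With repaired labels I could get a lower error without having a better model, and I could no longer tell whether a gap came from my implementation or from my edits.

The ordinary procedure is the right one, then. I'll keep the official split and labels untouched, average the absolute differences between prediction and label for each target, and compare those values directly with the table.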